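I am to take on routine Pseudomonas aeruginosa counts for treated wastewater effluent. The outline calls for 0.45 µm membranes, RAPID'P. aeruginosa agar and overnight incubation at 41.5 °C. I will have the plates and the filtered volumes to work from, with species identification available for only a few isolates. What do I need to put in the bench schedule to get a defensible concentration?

About a quarter of the blue, green or brown colonies on these effluent membranes will not grow again directly on the same agar, and nearly all of those are other species. If I simply counted the membrane, I would be reporting them as P. aeruginosa. I can use their failure to weed them out.

First I have to pick the right colonies. Most true ones from effluent are tinged brown, so the familiar blue or green rule would catch fewer than one in ten. With brown included, I get about 85%.

I will read the membranes after 21 ± 3 hours at 41.5 ± 1 °C and pick everything blue, green, brown or brownish. Each pick goes on fresh RAPID'P. aeruginosa agar, eight to a plate at most, for an identical incubation. My count per 100 mL is the number regrowing × 100 ÷ millilitres filtered.

That sacrifices very few true colonies and takes false positives from around a third to around a tenth, so anything I store still gets identified. I am booking the extra day and ordering extra plates.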